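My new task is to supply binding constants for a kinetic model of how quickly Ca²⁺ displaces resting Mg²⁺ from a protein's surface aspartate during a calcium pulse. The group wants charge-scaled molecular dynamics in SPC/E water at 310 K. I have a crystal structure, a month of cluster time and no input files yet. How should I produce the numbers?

Competition depends on the ratio of two constants, so this is really a comparison of unlike candidates, and it would be natural to give them identical settings. But a common value can sit near what one needs and far from what the other needs. I remember that indole protects Pseudomonas against an antibiotic at doses that vary between strains, so testing just one dose can wrongly write a mutant off.

My equivalent would be scaling everything by 0.8. That handles Mg²⁺ acceptably but can underbind Ca²⁺ at a carboxylate, probably because calcium stays more highly charged. An error of 3 kJ/mol is about threefold in the ratio, so the model would understate calcium's takeover.

I'll calibrate the ions separately on acetate, from 0.80 for Mg²⁺ and 0.85 for Ca²⁺, applying each factor to the partner too and keeping the boxes neutral. Only when both standard binding free energies fall within experimental ranges will I run the protein. I'll hand over its constants alongside acetate's, marking small differences as unresolved.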